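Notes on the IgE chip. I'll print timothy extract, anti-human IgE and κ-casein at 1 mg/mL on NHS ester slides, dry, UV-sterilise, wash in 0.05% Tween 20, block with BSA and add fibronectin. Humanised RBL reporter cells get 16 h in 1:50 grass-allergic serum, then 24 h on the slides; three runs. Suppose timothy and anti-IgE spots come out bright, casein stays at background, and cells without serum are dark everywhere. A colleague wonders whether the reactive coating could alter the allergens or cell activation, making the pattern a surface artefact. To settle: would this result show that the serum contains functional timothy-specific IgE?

For the coating to produce this pattern, it would have to activate cells on timothy spots, spare those on casein, and do so only after serum exposure. NHS esters couple proteins through their amines, and leftover groups are largely hydrolysed or consumed during washing and BSA blocking, before any cells arrive. All spots share that chemistry and the fibronectin, so general activation by the surface should also appear on casein and in the unsensitised cells. Both are dark. The no-serum result also excludes direct stimulation by something in the extract, such as a lectin or contaminant acting alone.

Coupling could mask or distort some epitopes, but that would tend to weaken a response. It is very unlikely to create new epitopes that happen to match this donor's IgE on timothy alone, and an extract attached through many different lysines should leave plenty of the original ones exposed. The coating therefore doesn't offer a credible alternative explanation.

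The bright anti-IgE spots show that the cells took up human IgE and can signal when it is cross-linked. The timothy response needs both serum and allergen, as expected when specific IgE on FcεRI is bridged by its antigen.

Yes, this pattern across three runs would show that the serum contains functional IgE that recognises timothy extract and triggers effector-cell activation.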